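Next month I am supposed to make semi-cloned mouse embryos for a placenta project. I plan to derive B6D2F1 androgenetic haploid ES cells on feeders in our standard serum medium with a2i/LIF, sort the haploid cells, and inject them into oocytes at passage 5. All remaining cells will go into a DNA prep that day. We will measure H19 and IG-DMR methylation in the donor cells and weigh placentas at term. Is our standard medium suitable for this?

The trouble with serum a2i/LIF comes with prolonged culture. Mouse androgenetic haploid cells kept in it gradually lose methylation at H19 and the IG-DMR, and birth rates decline. For a line meant to last, I would derive in serum medium and move to serum-free N2B27 after one or two passages, keeping a2i/LIF, which preserves both marks to about passage 60.

But my culture ends at passage 5, when every cell is either injected or lysed. Early passages in serum a2i/LIF are still well methylated at both regions. Whichever difference between the media explains the later loss, these cells won't be growing long enough for it to matter. The standard medium is right for this job.

My steps are these:

1. I'll prepare DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol, and add 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF.
2. I'll remove the zonae from the androgenetic blastocysts and plate them on feeders. Starting in this medium also gives me outgrowths that can be passaged, which starting in N2B27 would not.
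3. I'll dissociate the outgrowths and expand them on feeders in the same medium.
4. I'll sort for haploid cells during expansion, since these cultures tend to become diploid.
5. At passage 5, I'll inject haploid cells into mature oocytes, activate the oocytes, and transfer the resulting embryos to pseudopregnant females.
6. I'll extract DNA from the remaining donor cells, with feeders removed, and bisulfite-sequence both regions as the project requires.
7. At term, I'll count pups and weigh placentas, recording which donor line each came from.

I'll book the oocyte donors and recipients to match passage 5, and use our serum a2i/LIF from plating through to injection.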